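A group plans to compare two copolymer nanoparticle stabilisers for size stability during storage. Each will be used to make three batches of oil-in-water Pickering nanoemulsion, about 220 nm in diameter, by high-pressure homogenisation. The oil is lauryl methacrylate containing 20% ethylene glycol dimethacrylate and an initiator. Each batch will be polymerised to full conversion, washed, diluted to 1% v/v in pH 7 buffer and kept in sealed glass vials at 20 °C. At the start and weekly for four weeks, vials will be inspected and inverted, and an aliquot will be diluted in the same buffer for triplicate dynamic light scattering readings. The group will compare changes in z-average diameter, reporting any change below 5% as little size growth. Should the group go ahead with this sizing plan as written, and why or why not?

The main thing to settle is what will actually be in the vials. If these were still liquid droplets, Ostwald ripening and coalescence would matter, and dilution for sizing might alter them by dissolving oil. But the oil is polymerised to full conversion with 20% crosslinker and then washed. You will be storing crosslinked polymer particles, with essentially no mobile oil to transfer and no way to merge as droplets do. Continued polymerisation is excluded for the same reason. The plausible route to growth is aggregation, to which the intensity-weighted z-average is sensitive.

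Could dilution hide that aggregation? It uses the storage buffer, so pH and ionic strength stay constant. Very weak flocs might separate on inversion or dilution, but readily reversible association is not lasting size growth. Loss of stabiliser is also unlikely, since adsorbed nanoparticles are generally held strongly and these have already been through washing.

Could sampling miss the larger material? Particles of about 220 nm with a density near that of water cream or settle very slowly, and inversion remixes them. Gross clumps or deposits that escape light scattering should be caught by the inspection. Sealed vials prevent evaporation, and appreciable hydrolysis of the methacrylate network is implausible over four weeks at pH 7 and 20 °C.

Finally, could 5% be lost in noise? The z-average of a well-behaved dispersion this size typically repeats within about 1–2%. Triplicate readings show that repeatability, while three independent batches provide the replication for comparing stabilisers. If both stay below the threshold, that is a legitimate tie for these polymerised particles under these conditions.

Yes, go ahead as written. I expect little size growth unless one stabiliser permits aggregation, and I am confident that the plan would detect any substantial, persistent change.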